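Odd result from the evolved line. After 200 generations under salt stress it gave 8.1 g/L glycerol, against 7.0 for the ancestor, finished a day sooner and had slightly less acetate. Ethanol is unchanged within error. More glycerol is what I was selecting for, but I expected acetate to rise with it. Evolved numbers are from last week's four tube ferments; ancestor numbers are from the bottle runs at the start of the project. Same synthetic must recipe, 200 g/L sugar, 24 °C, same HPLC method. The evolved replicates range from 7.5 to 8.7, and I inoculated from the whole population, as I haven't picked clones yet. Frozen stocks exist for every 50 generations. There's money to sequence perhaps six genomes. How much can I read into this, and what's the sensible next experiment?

I'd treat it as promising but unproven, because strain is confounded with vessel and date. Tubes and bottles differ in oxygen exposure, especially if the tubes were shaken, and a little extra oxygen can speed fermentation, lower acetate and raise glycerol, which is your whole pattern. Inoculum, must batch and HPLC calibration may also have differed, and your 1.1 g/L gain is about the width of the replicate range.

The acetate isn't necessarily odd. It often rises with glycerol to balance redox, but evolved strains can use other routes. Unchanged ethanol is expected, since that much glycerol costs only about 0.5 g/L.

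Next, run a direct comparison:

- Revive the ancestor and generations 50, 100, 150 and 200, taking a generous scrape to preserve diversity. Give each two passages without salt to remove carryover effects.
- Ferment four independent precultures of each in one batch of must at 24 °C, pitched at a million viable cells per mL. Use identical airlocked vessels and fills, in randomised positions. Leave them still, as shaking small vented cultures can also add scatter.
- Weigh twice daily, sample at dryness and run everything in one HPLC sequence, expressing yields per gram of sugar consumed.

If twenty ferments is too many, start with the ancestor and generation 200. Shaking effects vary between labs, so also run that pair in both tubes and bottles, handled as before, to see whether the setup explains the original result.

If the gain holds, screen 20 to 30 clones and retest the best in triplicate, since a population average can hide much better producers. If it vanishes, compare them with salt added, as the response may appear only under stress, and screen some clones before abandoning the line.

Hold the sequencing until then. I'd spend it on your own ancestor, three confirmed high producers, one ordinary clone from the same population and the final population at about 100-fold coverage or more. Check copy number as well as point mutations, because aneuploidy is common under stress selection.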